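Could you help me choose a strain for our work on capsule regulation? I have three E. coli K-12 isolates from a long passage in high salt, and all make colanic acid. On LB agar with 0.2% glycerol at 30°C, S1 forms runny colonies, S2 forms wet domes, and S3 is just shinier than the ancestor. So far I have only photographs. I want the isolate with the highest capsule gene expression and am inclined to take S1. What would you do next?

Keep all three, and treat their order as unknown. Runny colonies are associated with polymer that has been shed. If S3 holds its capsule on the cell surface, it could have much higher expression than S1 and still look unimpressive.

1. Grow the isolates and ancestor in LB with 0.2% glycerol at 30°C. Sample during exponential growth and in stationary phase, because the order may change.

2. Before collecting cells, spin 1 ml at 3,300 × g for 10 minutes. Divide mid-depth turbidity by the unspun reading. A high ratio suggests anchored capsule, and decanting would lose those cells. Rule out viscous medium by checking that the resistance persists after dilution and that added wild-type cells pellet. If any isolate stays suspended, extract RNA from whole culture for all strains.

3. Base your choice on RT-qPCR of *wza*, with *rprA* as a second measure of Rcs activity. Calculate ΔCt as target Ct minus 16S rRNA Ct, then subtract the ancestor's ΔCt to obtain ΔΔCt. With efficient primers, relative expression is 2^(−ΔΔCt).

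4. For total polymer, boil whole culture for 15 minutes, clarify it, digest nucleic acids and protein, and dialyze. Measure fucose against standards with the sulfuric acid and cysteine reaction near 400 nm.

5. For shed polymer, spin an unboiled portion of that culture at 15,000 × g for 30 minutes and process only the clear top zone. Do not filter it, since 0.45 µm membranes can retain free polymer. Cell-free fucose divided by total fucose gives the shed fraction, and the rest is cell-associated.

6. Verify that deleting *wcaJ* or *rcsB* removes both the slime and any resistance to pelleting.

Do not assume that S3 will win, either. The idea that strong activation causes anchoring is unproven, and broth may not reproduce what happens on agar, so let your transcript measurements decide.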